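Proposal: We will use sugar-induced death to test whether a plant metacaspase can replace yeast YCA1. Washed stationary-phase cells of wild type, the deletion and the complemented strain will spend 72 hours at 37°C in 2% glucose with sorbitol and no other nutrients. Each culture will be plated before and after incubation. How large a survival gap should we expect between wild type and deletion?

Review: Unequal starting viability is the obvious concern, but each culture's initial plating accounts for it.

My concern is that everything rests on one powerful stimulus. Once a response is at its ceiling, much of the machinery behind it can be lost without lowering it. Bacterial colony-colour tests of protein binding can pass weakened mutants as normal, possibly because membrane anchoring crowds the partners enough to saturate the signal.

Your stimulus is glucose and your response is death. Killing levels off near 10 mM, and 2% is 110 mM, an excess that may bypass individual death pathways. Expect little or no gap, which leaves the plant gene nothing to restore.

Doses that kill equally are not equally rescuable: near 10 mM, deleting YCA1 can improve survival almost a thousandfold. Titrate your wild type from 0 to 110 mM, with close steps up to 10. Test all three strains at the lowest dose giving full killing, with 2% alongside, before judging either gene.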